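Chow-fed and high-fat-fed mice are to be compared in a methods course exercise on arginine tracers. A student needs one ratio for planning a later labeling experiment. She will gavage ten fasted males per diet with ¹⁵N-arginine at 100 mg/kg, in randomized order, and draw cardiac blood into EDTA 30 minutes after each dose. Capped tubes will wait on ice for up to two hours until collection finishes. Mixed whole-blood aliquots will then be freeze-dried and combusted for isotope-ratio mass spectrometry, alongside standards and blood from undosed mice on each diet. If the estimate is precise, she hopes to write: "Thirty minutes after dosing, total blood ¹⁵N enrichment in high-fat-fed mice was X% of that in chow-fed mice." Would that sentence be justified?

Her sentence would be true if the diets differed by that ratio in blood ¹⁵N enrichment at 30 minutes, so what matters is whether anything could produce the same measured ratio without that being so.

The wait on ice is the first candidate. Blood cells and arginase can keep metabolising arginine after collection, and EDTA and cooling need not stop them completely. That would matter if she were measuring labeled arginine in plasma. However, she is combusting mixed whole blood, so label that moves into ornithine, urea, protein or cells is still counted. To change her result, nitrogen must leave the sample. The tubes are capped, and although freeze-drying could remove some ammonia, the main products of arginine breakdown are nonvolatile, and mouse blood has no appreciable urease to release ammonia from urea. Randomized order also keeps waiting time from being tied to diet.

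Next, could the large pool of unlabeled blood protein hide the signal? The dose is about 0.57 mmol/kg, and blood contains roughly 2 mol of nitrogen per litre. Even 0.1 mmol/L of excess ¹⁵N would raise δ¹⁵N by about 13‰, far above the usual instrument precision of a few tenths. The diets may differ in natural ¹⁵N abundance, but her undosed mice on each diet provide the right baselines for calculating enrichment as atom percent excess.

Finally, the high-fat-fed mice may be heavier and so receive more tracer relative to their lean mass. They may also differ in gastric emptying, first-pass metabolism or blood protein content. Any of these could move the ratio, but each would be a reason why enrichment really differs after a 100 mg/kg gavage. They would undermine a claim about arginine absorption or flux, and her sentence makes neither claim. It names one time point and the same quantity that the instrument measures. Differences between animals will appear in the uncertainty, which she has already made a condition of writing it.

So yes, if the estimate is precise, the sentence would be justified, with X being the ratio of the two groups' mean enrichments above their own diet baselines, expressed as a percentage. She can go ahead as planned.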